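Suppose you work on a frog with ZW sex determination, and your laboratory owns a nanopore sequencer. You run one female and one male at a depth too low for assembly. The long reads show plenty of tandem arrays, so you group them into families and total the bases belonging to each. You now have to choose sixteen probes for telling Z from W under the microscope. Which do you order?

Think about what those totals contain. However long the reads, you have added together copies from all over the genome. Divide each total by the bases sequenced in that library, and the female/male ratio is roughly R = (A_female + Z + W) / (A_male + 2Z), where A is the autosomal contribution.

Put thirty units on the autosomes, one on Z and four on W. You get 35/32, so a fourfold difference has almost vanished. Now move an array from the long arm to the short arm. The microscope sees it, and R stays unchanged. Finally, give your female a few extra megabases on an autosome. That family may win on both ratio and absolute excess while telling you nothing about sex.

Therefore, let bias choose eight probes at most. Families qualify with R of at least 2, no male reads, or R below 0.75. Begin with the most plentiful on each side and proceed to scarcer ones. Hold on to strongly female-biased families even below 0.02% of the genome, because these can give you signals exclusive to W.

Choose the other eight or more with the ratio column covered. First take satellites found on sex chromosomes in related frogs. Then take those associated with ribosomal DNA, which would share its supercluster in a RepeatExplorer analysis, especially if silver staining finds a nucleolar organizer on the candidate pair. Finish with clear tandem families, both your most abundant and middling ones at about 0.1–0.25%. Test the top few in both sexes, since they may separate the pair beautifully or label all centromeres alike.

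At the bench, use several frogs per sex, including the two you sequenced if possible. Score the arm, the position, the number of sites and their strength. Add a second marker in another color when you need to orient shared signals, and check consistency, because Z sites vary among individuals.

These quotas are judgments from a handful of species, and the advice on rare families comes from just one. A barely differentiated pair may defeat every probe.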